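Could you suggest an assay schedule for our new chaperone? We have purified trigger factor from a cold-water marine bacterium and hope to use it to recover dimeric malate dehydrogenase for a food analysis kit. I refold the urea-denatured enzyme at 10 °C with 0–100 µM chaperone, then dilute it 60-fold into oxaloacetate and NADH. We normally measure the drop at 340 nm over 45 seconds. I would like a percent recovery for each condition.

Plan for much longer recordings. Your chaperone may hold subunits that are essentially folded and continue recapturing them after dilution. Dimers would then form gradually in the cuvette, and a 45-second rate would make the highest doses look worst even if they preserved plenty of enzyme.

Begin with the 100 µM reaction, collecting a point every 10 seconds for up to an hour, or longer if the decline keeps steepening. Choose an enzyme amount low enough that NADH and oxaloacetate last, then hold it and the dilution constant throughout. Prepare oxaloacetate fresh and run an equally long blank.

Scan each trace for its steepest sustained linear fall. Using slope magnitudes, calculate recovery as 100 × (sample − blank)/(native − blank). If reagents run low before the rate levels off, quote a lower bound.

This behavior is known from GAPDH with trigger factor and needs checking for your pair. Look for a delay that increases with chaperone, decreases when both proteins are scaled up, and is much shorter than refolding from urea.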